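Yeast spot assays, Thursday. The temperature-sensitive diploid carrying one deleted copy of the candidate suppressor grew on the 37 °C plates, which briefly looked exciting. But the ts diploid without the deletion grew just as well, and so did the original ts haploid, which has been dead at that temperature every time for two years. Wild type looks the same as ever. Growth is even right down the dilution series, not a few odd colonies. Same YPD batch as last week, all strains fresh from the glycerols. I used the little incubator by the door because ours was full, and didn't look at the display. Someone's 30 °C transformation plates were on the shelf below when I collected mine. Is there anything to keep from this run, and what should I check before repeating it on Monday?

That incubator was almost certainly at about 30 °C, given the transformation plates and the even growth of your ts haploid. The run says nothing about suppression, though it does show the strains grow well. Keep the photos, labelled as temperature unverified.

Before Monday:

1. Check the display, ask the plates' owner what it was set to, and leave a thermometer in water on your shelf.
2. Book an incubator you've measured at 37 °C, and streak the ts haploid and wild type there now. If the haploid still grows, restreak an older stock and check its identity.
3. Start cultures on Sunday at the permissive temperature.

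Include a permissive plate in the repeat, plus 34 and 35.5 °C if possible, since losing one copy may give only partial rescue.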